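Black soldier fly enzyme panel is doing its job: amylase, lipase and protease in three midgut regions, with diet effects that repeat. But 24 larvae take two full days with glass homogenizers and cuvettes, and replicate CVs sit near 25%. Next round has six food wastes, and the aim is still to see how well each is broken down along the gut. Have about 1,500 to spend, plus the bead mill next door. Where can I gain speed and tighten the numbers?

Use the bead mill and move to 96-well plates, borrowing reader time. Spend the money on a multichannel pipette, beads, tubes and plates.

Whole regions include wall enzymes that may never touch the food, so assay wall and contents separately in a few larvae. If the split is similar across regions, mill them whole. Otherwise, compare contents.

Mill each sample in 200 µL of cold saline with zirconia beads for two 20 second bursts, icing between. Spin and freeze one aliquot per enzyme. First compare against glass on split material, since heat and foam can cost lipase activity.

Assay one extract repeatedly to locate the scatter. If its CV exceeds 10%, fix timing and pipetting. Otherwise, pool five weight-matched larvae per sample, cutting at fixed landmarks, with four containers per waste. Put a reference extract on every plate.

Enzymes show digestive capacity, so also measure starch, protein and fat in feed and residue, with dry weights, to estimate actual breakdown.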